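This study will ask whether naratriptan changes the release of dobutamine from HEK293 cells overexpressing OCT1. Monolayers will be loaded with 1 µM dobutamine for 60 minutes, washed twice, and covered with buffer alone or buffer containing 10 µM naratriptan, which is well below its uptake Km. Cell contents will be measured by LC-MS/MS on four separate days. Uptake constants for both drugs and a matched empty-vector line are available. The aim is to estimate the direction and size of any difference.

The primary outcome will be the treated-to-buffer ratio of retained dobutamine per mg protein at two minutes. Daily log ratios will be analysed with two-sided confidence intervals.

We will not assume slight stimulation from S/(Km + S). Even at low external occupancy, a second OCT1 substrate can inhibit efflux and roughly double retention by this time, possibly by acting from inside. That size has narrow support and may not hold for this pair.

Samples at zero, 20 and 40 seconds will verify equal loading and capture early separation, and samples at 5 and 10 minutes will test persistence. Single-exponential models will be rejected if ln(ratio) rises and then plateaus. Empty-vector cells will test OCT1 dependence, and intracellular naratriptan will be quantified.

Supporting uptake assays will use 2 µM probe and 20 µM partner, with the roles then swapped. Percent inhibition will be 100 × [1 − (treated − empty vector)/(untreated − empty vector)], without truncation. Reproducibly negative values will provisionally predict greater retention and will be followed up across 0.3 to 50 µM of both drugs. Efflux will be measured even if uptake is unaffected.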